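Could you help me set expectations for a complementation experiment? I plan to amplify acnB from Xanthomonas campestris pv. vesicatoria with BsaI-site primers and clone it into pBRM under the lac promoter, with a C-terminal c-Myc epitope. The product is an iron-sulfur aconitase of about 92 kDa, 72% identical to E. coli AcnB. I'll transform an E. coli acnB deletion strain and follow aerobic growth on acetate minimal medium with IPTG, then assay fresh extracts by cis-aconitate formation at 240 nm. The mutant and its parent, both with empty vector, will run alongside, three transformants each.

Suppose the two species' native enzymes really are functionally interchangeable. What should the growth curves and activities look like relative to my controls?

Growth on acetate requires aconitase for both the TCA cycle and the glyoxylate shunt, and AcnB supplies most of that activity in growing E. coli. The deletion strain retains AcnA, so it should have low but measurable activity and grow poorly. The host's iron-sulfur assembly machinery should readily supply the cluster for such a close homologue.

Could the c-Myc tag make a working enzyme look inactive? It would have to disrupt folding or block the active site, but it adds only a short, flexible peptide to the end of a 92 kDa protein whose cluster and catalytic residues lie in an internal cleft. Expression from a multicopy plasmid would also cushion a modest loss of activity, so I would not expect the tag to alter the outcome.

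If the enzymes are interchangeable, all three complemented transformants should grow much like the empty-vector parent, reaching a similar final density, perhaps with a slightly different lag or rate because expression is lac-driven. The empty-vector mutant should show a long lag and little or slow growth.

In fresh extracts, the mutant should give only a shallow rise in absorbance at 240 nm. The complemented strain's activity per milligram of protein should be well above that background, in the region of the parent's or higher. The exact level depends on expression and cluster loading, so growth can be fully restored without the two activities matching.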